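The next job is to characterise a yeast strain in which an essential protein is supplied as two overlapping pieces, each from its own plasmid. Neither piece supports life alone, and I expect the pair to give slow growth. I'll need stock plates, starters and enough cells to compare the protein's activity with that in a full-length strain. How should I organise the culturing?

A quick comparison from rich medium could understate the defect, because I might be assaying some intact protein. The cells need the function, and a whole copy would supply it too. In budding yeast living on overlapping Tim44 halves, full-length protein can return after a single nonselective night. For another protein, that is a risk I need to check.

I'll select for both plasmids on stock plates, in starters and in the final expansion. My starting point will be the conditions under which intact Tim44 is undetectable in mitochondria: selective glucose medium, 30°C and a log-phase harvest. Selection is probably what matters, though richness, growth phase and sampling may contribute.

Every preparation then gets an immunoblot next to a full-length control, using antibodies that see both pieces and the whole protein. That reveals an intact copy wherever it came from. I'll repeat the check after long passage, even with selection maintained. Any preparation with a full-length band goes in the bin, and I'll regrow from a verified colony.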